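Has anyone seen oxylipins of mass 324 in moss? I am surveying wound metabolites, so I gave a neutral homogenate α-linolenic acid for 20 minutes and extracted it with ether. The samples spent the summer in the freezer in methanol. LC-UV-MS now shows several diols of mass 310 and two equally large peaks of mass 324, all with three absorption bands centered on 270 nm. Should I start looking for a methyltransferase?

The telling detail is a 1:1 pair, 14 mass units above the diols, after months in methanol. An enzyme would usually favor one isomer, whereas solvent attack on an allylic epoxide readily gives both.

Such epoxides are easily dismissed because leukotriene A4 lasts only seconds in buffer. Yet some of the 15,16-epoxytriene from α-linolenic acid apparently persists through half an hour near neutral pH and extraction into ether. Simply sitting in methanol gradually turns it into two 9-methoxy-16-hydroxy acids of mass 324.

That inference rests on one enzyme system, so test it in moss before hunting for genes. Make a new extract using as little acid as possible, dry it and evaporate it cold. Run some at once, remembering that acidic aqueous eluents can also open the epoxide. Divide the remainder between methanol and dry acetonitrile, hold both under argon at −80°C, and rerun them over the following weeks and months.

A pair that accumulates only in methanol points to surviving epoxide. In that case, leave both compounds off your list of moss metabolites and report them as its solvent adducts.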